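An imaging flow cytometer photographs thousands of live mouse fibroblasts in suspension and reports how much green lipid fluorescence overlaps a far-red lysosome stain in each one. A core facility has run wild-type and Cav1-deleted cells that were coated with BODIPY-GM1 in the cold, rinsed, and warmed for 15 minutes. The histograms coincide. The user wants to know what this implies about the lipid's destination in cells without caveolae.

Concluding that sorting is normal would overread these histograms. Internalized lipid equals influx summed over time. Caveolar influx is slow, so other routes probably dominate early signal. After rinsing, supply is zero, and waiting adds nothing. Continuous supply lets misdirected lipid build up. Therefore, maintain 5 µM albumin-complexed probe for 3 hours at 37 °C, wash, chase for 1 hour, and compare background-corrected lysosomal signal divided by whole-cell signal. The 15-minute samples become controls that should match. Load and time remain unseparated, and other laboratories' findings conflict, so verify with several clones.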